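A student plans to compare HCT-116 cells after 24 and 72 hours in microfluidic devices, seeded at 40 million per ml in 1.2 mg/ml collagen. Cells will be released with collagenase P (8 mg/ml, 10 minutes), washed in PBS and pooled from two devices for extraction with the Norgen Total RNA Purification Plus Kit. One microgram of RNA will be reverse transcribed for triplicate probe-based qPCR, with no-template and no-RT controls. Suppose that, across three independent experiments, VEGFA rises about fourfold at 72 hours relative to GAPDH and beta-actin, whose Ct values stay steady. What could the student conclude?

Let's turn fourfold into cycles: VEGFA comes up about two cycles earlier while both references stay put. What else could do that?

We might worry that collagenase and digested collagen follow the RNA and inhibit the reactions. But the PBS wash removes most soluble protein, the chaotropic lysis buffer denatures what remains, and the column washes clear it further. Both time points also get the same digestion. To fake our result, any residue would have to suppress VEGFA fourfold in the 24-hour samples, in three experiments, while sparing both references. Their steady Ct values at equal RNA input argue strongly against that.

Next we look at the references themselves. GAPDH can rise in hypoxia, which is plausible at 40 million cells per ml. That would shrink the apparent VEGFA increase, though, and GAPDH is steady and agrees with beta-actin, so any distortion is small.

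Could the harvest change expression? Ten minutes of digestion is short for a fourfold change in this transcript, and reoxygenation would tend to erase a hypoxic signal.

So, with clean no-template and no-RT controls, we can conclude that VEGFA mRNA is about four times more abundant at 72 hours than at 24 hours in these cultures. That fits developing oxygen or nutrient limitation in a dense gel. Naming hypoxia as the cause would take an oxygen or HIF-1α readout, and claiming greater VEGF secretion would take a protein measurement.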